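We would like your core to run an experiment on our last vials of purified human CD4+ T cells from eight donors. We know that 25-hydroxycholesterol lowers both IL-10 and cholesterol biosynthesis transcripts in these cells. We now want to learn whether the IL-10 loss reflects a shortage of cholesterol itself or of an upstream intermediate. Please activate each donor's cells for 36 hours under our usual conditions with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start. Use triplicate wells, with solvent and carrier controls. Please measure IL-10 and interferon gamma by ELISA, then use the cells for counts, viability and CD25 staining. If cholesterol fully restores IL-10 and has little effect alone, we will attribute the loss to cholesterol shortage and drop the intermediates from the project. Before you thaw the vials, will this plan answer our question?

The logic of the rescue is that added cholesterol replaces the end product while the pathway above it stays suppressed. Because 25-hydroxycholesterol blocks SREBP2 activation and promotes degradation of HMG-CoA reductase, it can deplete both cholesterol and intermediates such as the isoprenoids. Cells cannot convert cholesterol back into those intermediates, so recovery of IL-10 under a continuing block would argue strongly against their involvement.

Several other explanations for recovery are already covered. Counts and viability would reveal whether there were simply more living cells, while CD25 and interferon gamma would reveal a general change in activation. The cholesterol-only arm tests for independent stimulation of IL-10, and comparing treatments within eight donors handles differences between people.

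But what shows that the block persists when both compounds are present? Soluble cholesterol is usually supplied in cyclodextrin, which also binds oxysterols. Added together, the preparation could hold 25-hydroxycholesterol in the medium or otherwise reduce the amount reaching its targets. Carrier alone does not test this, and even empty carrier with the oxysterol is an imperfect match, because empty cyclodextrin extracts cholesterol from membranes.

If such interference occurred, synthesis could resume, the intermediates would return, and IL-10 would recover, while cholesterol alone did little. That is exactly the pattern chosen to justify dropping the intermediates, and it could arise even if they were the true cause. Its likelihood is hard to judge, but no planned measurement would expose it, and no cells would remain for checking.

The known fall in biosynthesis transcripts offers an inexpensive test. If they rebound alongside IL-10, the rescue cannot separate the two hypotheses. If they stay as low as with the oxysterol alone, a shortage of intermediates becomes a poor explanation, although transcripts only approximate flux and cholesterol can itself suppress them. The vials should therefore be thawed only after the plan is amended to reserve cells from every condition at 36 hours for HMGCR, HMGCS1 and SQLE qPCR. The intermediates should be dropped only if IL-10 recovers while that suppression holds.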